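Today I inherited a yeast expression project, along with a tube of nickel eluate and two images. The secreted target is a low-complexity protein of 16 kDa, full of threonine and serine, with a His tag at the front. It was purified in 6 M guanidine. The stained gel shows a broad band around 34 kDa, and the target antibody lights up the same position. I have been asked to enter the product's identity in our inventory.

My first impulse is to write "intact, plus sugar." But I have no measurement of length. O-mannosylation could carry a much shorter chain to that position, and an exposed chain is easy for host proteases to cut.

Does the purification guarantee the tag? No. Guanidine disrupts protein associations, but histidines still bind nickel, so a native cluster could probably retain a tagless piece. That mechanism is an inference, and testing it would take mutations.

I will look for a lysine or arginine where cutting would separate the tag from both a histidine cluster and the likely glycosylated region. Then I will run an anti-His blot beside the target blot and inspect the bottom of a stained gel for the missing piece.

Edman sequencing of the broad band matters most, and I should expect that it may give several starts. Counting from each start to the construct's end, at 110 Da per residue, gives a ceiling on polypeptide mass. A C-terminally tagged version can test the other end. For now, my entry reads "34 kDa apparent, target-reactive, may be truncated."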